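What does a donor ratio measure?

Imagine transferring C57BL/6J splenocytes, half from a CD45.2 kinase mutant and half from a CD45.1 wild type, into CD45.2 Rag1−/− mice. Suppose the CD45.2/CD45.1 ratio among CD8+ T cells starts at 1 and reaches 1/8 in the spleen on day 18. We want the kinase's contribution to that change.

Answering "eightfold" charges the kinase for the donor background too. In this system, even wild-type CD45.2 CD8+ cells finish severalfold behind, unlike CD4+ or B cells.

Write the harvest ratio divided by the input ratio as R. Assuming background b and gene effect g multiply, R = bg, leaving two unknowns. Matched hosts receiving two wild-type donors have g = 1 and so reveal b. The first estimate to try is then g = R/b. If b were 1/4, g would be 1/2.

Measure b alongside the mutant before quoting any effect.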